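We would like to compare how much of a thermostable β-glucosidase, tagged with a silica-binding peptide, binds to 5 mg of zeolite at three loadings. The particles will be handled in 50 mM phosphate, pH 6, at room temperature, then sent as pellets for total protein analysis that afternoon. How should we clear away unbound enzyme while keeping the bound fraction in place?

You will be rinsing an exposed layer before counting it, which gives a low answer whenever the rinse is stronger than the attachment. Immune cells on the cavity walls of embryonic mouse brains, for instance, come away during preparation and staining and are undercounted.

For that to happen here, something must undo the peptide's binding. An eluent such as 1 M betaine does, and enzyme intended for repeated hot reactions can need about 10% glutaraldehyde to secure it, because a short, cold 0.5% treatment leaves much of it removable.

Your particles will meet only ordinary phosphate washes, which the peptide withstands unaided. So use the routine procedure, with no crosslinking. Spin down each sample, remove the supernatant, wash three times with 500 µL of your buffer, and submit the pellets.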